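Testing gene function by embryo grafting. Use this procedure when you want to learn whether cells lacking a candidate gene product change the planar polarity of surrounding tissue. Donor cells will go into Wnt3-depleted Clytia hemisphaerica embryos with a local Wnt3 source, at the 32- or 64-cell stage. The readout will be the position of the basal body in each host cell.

1. Include grafts that differ only in lacking the candidate knockdown. A badly integrated graft can itself become an aboral pole, so turned host cells alone prove nothing about the gene.
2. Collect cortical actin z-stacks without compressing the embryos, because flattening can hide a bulge.
3. Judge shape before polarity, comparing side views with ungrafted epithelium. Tally protrusions, rosettes and elongated border cells by treatment, and exclude protruding grafts. This step matters most, and costs very roughly a third of grafts.
4. Select grafts far from the Wnt3 source, because knockdown reversal is absent close to it.
5. Compute atan2(Δy, Δx) from apical centroid minus basal body, which normally points aborally. Call offsets below 1 µm unpolarised.
6. Compare oral, lateral and aboral circular means, with embryos as replicates. Side matters because Strabismus and Flamingo knockdowns reverse aboral neighbours alone. Check the pattern afresh for other genes.
7. Confirm that flush controls look normal, and otherwise try injected mosaics, which avoid surgery. Credit the gene only with changes that separate flush knockdown grafts from flush controls.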